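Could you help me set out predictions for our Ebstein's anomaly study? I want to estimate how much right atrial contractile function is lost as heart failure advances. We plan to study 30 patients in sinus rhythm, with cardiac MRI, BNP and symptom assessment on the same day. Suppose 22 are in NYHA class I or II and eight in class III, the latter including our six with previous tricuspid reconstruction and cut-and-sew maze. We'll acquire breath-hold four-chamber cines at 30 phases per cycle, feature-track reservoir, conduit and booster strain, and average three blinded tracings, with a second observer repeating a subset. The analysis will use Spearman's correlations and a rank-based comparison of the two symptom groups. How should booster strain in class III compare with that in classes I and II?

Booster strain serves as a measure of atrial contraction on the assumption that the wall is intact, electrically continuous muscle, activated before the ventricle. Unoperated atria in sinus rhythm generally meet that condition.

A cut-and-sew maze divides the atrium with scars, delays activation and can leave regions barely contracting. Restored sinus rhythm does not guarantee restored mechanical function. Tricuspid reconstruction also changes loading and tethers the annulus, whose motion supplies much of the measured strain. These effects could plausibly equal or exceed those of heart failure itself.

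Their distribution is decisive: six of the eight class III patients have had surgery, against none of the other 22. Surgery will therefore dominate the class III ranks and can also generate a correlation with BNP. Repeated tracings would simply reproduce that effect.

Booster strain should be lower in class III, probably markedly, but the difference cannot estimate contractile function lost through advancing heart failure. It would be expected even if heart failure contributed nothing. The six operated patients should be reported separately, with strain related to BNP and symptoms among the 24 unoperated patients. Only two of those are in class III, too few for useful comparison or adjustment, so the intended estimate requires more unoperated class III patients or preoperative scans.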